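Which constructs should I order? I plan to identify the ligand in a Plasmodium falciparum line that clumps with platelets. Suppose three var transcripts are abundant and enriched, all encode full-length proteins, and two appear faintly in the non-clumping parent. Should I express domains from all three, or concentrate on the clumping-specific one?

**Best answer:** Your second option makes perfect specificity a condition of being tested. Such conditions lose real cases with untidy profiles. Fly geneticists who demand a visible deletion can discard mutants that lack the protein, possibly through a tiny, distant lesion.

Your two shared transcripts face that fate, leaving you to credit the survivor by default. In rosetting parasites, an exclusive variant can stain almost all mature infected cells yet be a passenger, apparently sharing the surface with an adhesin that is weakly transcribed in the control.

For clumping this is only a suspicion, so test all three together. Compare their domains for platelet binding and their antibodies for staining and clump inhibition, against an irrelevant variant. The ligand should satisfy all three tests.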